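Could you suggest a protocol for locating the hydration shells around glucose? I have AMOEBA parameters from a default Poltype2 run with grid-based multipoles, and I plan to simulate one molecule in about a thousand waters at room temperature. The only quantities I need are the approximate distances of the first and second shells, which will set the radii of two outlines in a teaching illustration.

Shell positions are governed mainly by atomic size and hydrogen-bond geometry, so they can stay nearly fixed while the energy of hydration changes appreciably. When that energy is the goal, your parameters deserve attention. The default 0.7 multiplier on hydroxyl oxygen quadrupoles leaves glucose roughly 4–5 kcal/mol shy of the usual, somewhat doubtful, reference, and dilute work then calls for full quadrupoles. Your illustration needs only approximate distances, which are largely the same either way.

Equilibrate at room temperature and 1 atm until the density is steady, then collect a few nanoseconds of coordinates. Calculate the radial distribution function from the hydroxyl oxygens to the water oxygens, using bins of about 0.05 Å. Take the first two peaks as the shell positions and the minimum between them as the boundary. The second peak will be broader, so round its position sensibly. Analyse the two halves of the trajectory separately to make sure the distances have settled.

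Go ahead with the file you have, and draw the outlines at those two peaks.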